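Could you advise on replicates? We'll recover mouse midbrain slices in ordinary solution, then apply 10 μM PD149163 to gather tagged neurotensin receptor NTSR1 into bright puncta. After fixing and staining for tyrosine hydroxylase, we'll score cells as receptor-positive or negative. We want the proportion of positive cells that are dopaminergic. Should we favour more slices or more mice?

You're adding an agonist to tissue that has its own, and slicing probably releases enough neurotensin to internalize some receptors beforehand. That misleads people who measure the change from baseline, because the drug gets no credit for receptors that have already moved.

Your proportion involves no such subtraction. A cell counts as positive whichever ligand produced its puncta, so early internalization can't change its category.

Keep your usual recovery, and favour more mice, since slices from one animal aren't independent. Sample matched midbrain levels, score the tag blind to the stain, and calculate one proportion per mouse. Use the variation among your first animals to set the final number.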